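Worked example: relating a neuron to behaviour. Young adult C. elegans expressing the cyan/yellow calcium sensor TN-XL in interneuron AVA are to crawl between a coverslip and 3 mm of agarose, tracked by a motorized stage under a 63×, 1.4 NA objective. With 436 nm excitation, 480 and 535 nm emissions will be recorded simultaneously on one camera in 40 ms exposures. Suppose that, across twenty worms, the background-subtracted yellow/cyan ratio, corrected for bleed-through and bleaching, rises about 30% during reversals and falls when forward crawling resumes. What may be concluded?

Let's ask what ratio imaging relies on. It is easiest in still, flat cells, where both channels sample the same volume and the background is steady. Our neuron moves and changes focus under a high-aperture objective. However, both colours are captured simultaneously, so blur, defocus and illumination changes largely cancel. The worm also lies against the coverslip, so we aren't imaging through the agarose. A residual artefact would need to favour one colour by about 30%, consistently with crawling direction, across twenty animals. That is unlikely for a well-resolved head neuron with background subtracted.

We also usually assume that the specimen ignores the excitation light, whereas worms can avoid blue light. That might change how often they reverse, but the illumination is the same during forward and backward crawling, so it doesn't explain a ratio that rises and falls with behaviour.

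We can conclude that calcium in AVA rises during reversals and falls when forward crawling resumes, consistent with AVA's role in backward locomotion. The 30% is a change in sensor ratio, and converting it to calcium concentration would need calibration. Showing that AVA initiates or is required for these reversals would take stimulation or silencing.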